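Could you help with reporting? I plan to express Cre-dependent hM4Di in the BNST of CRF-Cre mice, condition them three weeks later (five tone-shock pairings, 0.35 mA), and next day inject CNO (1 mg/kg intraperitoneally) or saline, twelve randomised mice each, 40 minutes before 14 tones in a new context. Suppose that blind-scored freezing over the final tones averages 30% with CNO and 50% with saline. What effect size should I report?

Freezing is scored as immobility, so the first consideration is whether CNO could alter movement independently of fear. Some CNO is converted to clozapine, which can sedate. Sedation would, however, raise apparent freezing, whereas the CNO group freezes less, so it would tend to conceal this effect. A movement artefact would require enough hyperactivity to remove two fifths of the freezing. That is unlikely as an off-target action at 1 mg/kg, a low dose that generally has little effect on mouse locomotion. Pre-tone movement in the same videos offers a simple check, including for any activation caused by the neuronal inhibition itself.

The second consideration is what the comparison measures. Both groups express hM4Di and are conditioned before injection, so the randomised contrast estimates the effect of CNO during testing in these mice. CNO-treated mice lacking the receptor would strengthen attribution to BNST CRF neurons, but would not change this estimate. Freezing over the final tones also reflects both fear expression and within-session extinction, so the full tone-by-tone curve should accompany it, and the final block should be defined beforehand.

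The effect to report is 20 percentage points less freezing over the final tones with CNO than with saline (30% versus 50%, twelve mice each), equivalent to a 40% relative reduction. Its 95% confidence interval should be calculated from one average per mouse, and will be approximately 20 points plus or minus 0.85 times the pooled standard deviation. A standardised effect cannot be obtained from the means alone, but Hedges' g will be about 0.97 times 20 divided by that standard deviation. Purely as an illustration, a standard deviation of 20 points would give a reduction of roughly 3 to 37 points and a g of about 1.0.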